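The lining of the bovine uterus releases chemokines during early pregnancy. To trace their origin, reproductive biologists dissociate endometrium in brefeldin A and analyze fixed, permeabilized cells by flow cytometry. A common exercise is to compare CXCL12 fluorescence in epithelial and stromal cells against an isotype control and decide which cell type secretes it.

Specific staining does not establish origin. Chemokine picked up from neighbors stays on the membrane despite brefeldin A, and it stains above the isotype just as newly made protein does. Its contribution in endometrium must be checked directly. Stain a matched portion of cells cold, before fixation, to measure the surface pool. After removing each portion's background, deduct surface from permeabilized intensity for a rough internal value per cell type. Then measure transcript in each. Internal protein backed by transcript indicates production, whereas predominantly external protein with scant transcript suggests capture.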